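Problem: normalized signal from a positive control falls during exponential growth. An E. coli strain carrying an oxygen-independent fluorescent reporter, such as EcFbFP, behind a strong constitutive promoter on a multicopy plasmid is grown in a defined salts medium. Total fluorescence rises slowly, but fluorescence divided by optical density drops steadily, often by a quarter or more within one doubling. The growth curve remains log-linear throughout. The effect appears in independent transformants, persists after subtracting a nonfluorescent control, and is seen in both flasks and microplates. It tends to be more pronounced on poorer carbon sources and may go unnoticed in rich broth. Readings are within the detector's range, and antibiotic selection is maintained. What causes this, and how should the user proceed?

The likeliest cause is the reporter rather than the promoter. Strongly expressed EcFbFP can lose signal per OD in minimal medium even with normal growth, partly because the protein is degraded. It also fluoresces only with FMN bound, so overexpression may leave new protein dark while growth dilutes the bright fraction. The medium dependence fits, although FMN shortage is unproven.

Switch to iLOV, which is also oxygen independent and tends to report more steadily. Before normalizing against this control, check it aerobically against YFP or GFP with the same promoter, vector, host and medium. Attribute a decline to the promoter only if both show it.

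If you must keep EcFbFP, compare early, middle and late exponential samples at equal OD on a Western blot, including soluble and pellet fractions. Steady soluble reporter with falling fluorescence points to FMN. In that case, use a weaker promoter or lower-copy plasmid. Riboflavin supplementation is unreliable because E. coli lacks a dedicated importer.

If reporter shifts into the pellet, grow at 30 °C. If total reporter falls, suspect degradation or reduced synthesis, and keep precultures exponential for several generations to exclude overnight carryover.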